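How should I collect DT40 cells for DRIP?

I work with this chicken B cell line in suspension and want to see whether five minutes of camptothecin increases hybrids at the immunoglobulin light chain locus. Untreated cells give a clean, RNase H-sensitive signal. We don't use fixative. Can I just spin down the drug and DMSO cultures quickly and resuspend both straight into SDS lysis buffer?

R loops appear to survive extraction poorly beside a nick, and SDS converts camptothecin-trapped Top1 into exactly that. Your DMSO cells carry few trapped complexes, so matching the handling still leaves you underestimating the increase, or missing it.

Pellet both cultures, wash with PBS, and resuspend in warm medium without drug. Allow about 15 drug-free minutes, including the final spin, for Top1 to religate. Then lyse.

Treat that interval as a first guess for chicken cells. Lyse an extra pair immediately and see whether their fold change is smaller.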